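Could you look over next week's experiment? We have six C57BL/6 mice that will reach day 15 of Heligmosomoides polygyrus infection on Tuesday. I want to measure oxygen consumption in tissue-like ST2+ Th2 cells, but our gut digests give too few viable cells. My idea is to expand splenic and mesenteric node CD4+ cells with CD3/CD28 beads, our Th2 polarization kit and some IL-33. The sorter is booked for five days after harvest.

Keep the booking, but leave out the beads. Your cells received their priming during infection, and renewed CD3/CD28 stimulation will cost you ST2+ cells in both percentage and total, despite the IL-33. The kit's IL-4 and anti-IFN-γ are not needed either.

On Tuesday, put 600,000 total CD4+ cells in 1.2 mL into each uncoated well of a 12-well plate. Use RPMI 1640 containing 10% FBS, 2 mM glutamine, 100 U/mL penicillin/streptomycin, 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. Reserve control wells for IL-2 alone and for anti-CD3/CD28. If numbers look tight, supplement with both TSLP and IL-25 at 25 ng/mL each, accepting a less well characterized population. One without the other will not help.

During culture, leave arginine at its normal level and withhold metabolic inhibitors, which can change which cells develop.

On Sunday, count GATA3+ST2+FOXP3− cells in an aliquot and save medium to confirm amphiregulin secretion. The cultures will be mixed, so sort before measuring respiration. Use the TSLP receptor in place of GATA3 to collect live ST2+ and ST2-negative Th2 fractions.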